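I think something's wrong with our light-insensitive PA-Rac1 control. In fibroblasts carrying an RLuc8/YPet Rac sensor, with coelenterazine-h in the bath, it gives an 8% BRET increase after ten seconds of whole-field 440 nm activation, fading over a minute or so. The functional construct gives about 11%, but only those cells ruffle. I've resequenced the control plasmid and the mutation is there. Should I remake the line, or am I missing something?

Don't remake the line. With the mutation confirmed and no ruffling, your control is probably doing its job by exposing a light artifact. Seconds of 440 nm light can suppress RLuc8/coelenterazine-h emission for up to about two minutes, lowering the donor channel disproportionately and raising the ratio. That may also account for most of the functional construct's 11%.

Give sensor-only cells the same pulse and inspect the donor and YPet counts separately:

- If donor counts dip and recover along with the ratio change, that fits suppression. Background errors or sequential acquisition can add distortion, so subtract background per frame and collect the channels simultaneously if you can.
- If counts rise, especially in YPet, suspect afterglow from the dish, medium or optics. Confirm with a cell-free dish without substrate, then try glass bottoms and buffer without phenol red or riboflavin.
- If sensor-only cells stay flat, revisit the control line by sequencing the construct from the cells to exclude a mixed population.

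Next time, try one to two seconds at 490 nm to spare the reporter, and check that ruffling survives and the control stays flat. LOV2 absorbs weakly there, so you may need about 470 nm. If the artifact persists, minimize the dose and exclude frames until the control recovers. Compare full time courses at matched sensor brightness, and don't treat the three-point difference as Rac activation until it holds across independent experiments.

Also check what your sensor can see. A single-chain sensor reports on its own Rac, so it may barely register PA-Rac1. If so, ruffling or phospho-PAK is a better readout.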